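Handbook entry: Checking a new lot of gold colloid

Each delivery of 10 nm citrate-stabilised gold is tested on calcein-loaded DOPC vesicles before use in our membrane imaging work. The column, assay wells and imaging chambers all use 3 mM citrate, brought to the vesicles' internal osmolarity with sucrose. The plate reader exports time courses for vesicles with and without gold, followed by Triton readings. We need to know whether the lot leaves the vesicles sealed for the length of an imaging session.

The ordinary comparison against a buffer blank is sufficient here. Extra care is needed when calcein is balanced with NaCl, because salt and citrate gold can together cause leakage that neither causes alone. Our medium is balanced with sucrose, so there is no added NaCl to replace.

1. Confirm that all wells used one vesicle batch and that gold was added at the imaging particle-to-lipid ratio, so the test represents its intended use.
2. Inspect the blank. A steady trace shows that the vesicles retain dye unaided.
3. Compare free calcein with and without gold, since quenching could hide release.
4. Calculate percentage release as 100 × (F − Fblank)/(FTriton − Fblank). This removes background from the sample reading, F, and scales it to complete lysis.
5. Accept the lot if release stays within the scatter of the blanks for a session's duration. Negligible leakage is expected in this medium, so hold back any lot that gives a reproducible rise.
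6. Record the medium with the verdict. A pass establishes dye retention there, although particles may still bind and bend the membrane.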